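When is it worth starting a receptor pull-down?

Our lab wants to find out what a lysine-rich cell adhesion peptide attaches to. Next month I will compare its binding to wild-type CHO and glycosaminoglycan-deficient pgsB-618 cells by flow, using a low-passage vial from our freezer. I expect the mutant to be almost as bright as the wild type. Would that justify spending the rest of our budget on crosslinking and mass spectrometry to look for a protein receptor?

Most people would compare the two averages, see little difference and book the mass spectrometer. But a peptide that mainly binds glycosaminoglycans (GAGs) can give that same result if your mutant flask is full of cells making heparan sulfate (HS).

Low passage does not rule this out. Positive cells can climb from roughly a third of a culture to nine-tenths in two weeks, leaving only a tenth of the true difference in means. This is known from a single pgsB-618 stock, so it need not be a trait of the line, but check yours before spending.

The step that matters most is to stain both lines with an anti-HS antibody at the very passage used for binding. Give them an hour to recover from trypsin, and include a viability dye and a secondary-only tube. Look at the whole histogram. You want a positive wild type and no positive subpopulation in the mutant, in which case your planned comparison stands.

For a mixed stock, either get a verified replacement or subclone it:

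1. Plate 0.5–1 cell per well and check under the microscope for single colonies.
2. Stain around twenty clones, and bank one negative and one positive early.
3. Bind the peptide to both on ice and run them by flow.
4. Remove each clone's unstained median, then subtract negative from positive to estimate the GAG-dependent part.

Expect some leftover binding with a cationic peptide, which alone is no proof of a receptor. The difference also isn't specific to HS, since the mutant lacks chondroitin and dermatan sulfate too, and clones can vary otherwise.

As a cross-check, add 0.3–3 µg heparin or 1–3 µg HS along with 0.24 nmol peptide per 100,000 cells. Both lower a strong binder's signal, though a weak GAG binder may show no clear inhibition.

Hold the budget, and start the pull-down only if most of the binding survives on cells you have shown to be HS-negative.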